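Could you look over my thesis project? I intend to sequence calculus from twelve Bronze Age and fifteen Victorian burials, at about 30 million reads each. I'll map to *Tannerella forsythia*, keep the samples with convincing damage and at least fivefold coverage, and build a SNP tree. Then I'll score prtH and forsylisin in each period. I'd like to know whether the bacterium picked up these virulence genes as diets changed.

First establish which species each burial contains, because relatives can pass both your filters. Assembled genomes of the widespread *Candidatus* Tannerella abscondita lack both genes, whereas ancient and modern *T. forsythia* carry them. The supposed ancient, virulence-poor lineage may be this relative, though the link rests on anecdotal sample overlap.

Assemble de novo, cluster with genus-wide references at 95% average nucleotide identity, and confirm that clusters follow clades and not genome quality. Map every sample to *T. forsythia* alone, then competitively with *Ca.* T. abscondita and *T. serpentiformis*-group genomes added.

If many reads move and mismatches fall, excluding damage, map against all species clusters, including genomes assembled from oral samples. Flag mixtures and align each species separately. Check missing genes with short reads and GC content, since assembly can miss forsylisin and AT-rich DNA can be lost. Remember that hits may come from a co-occurring species.

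Is this certain to fix the assignments? No, it is not yet known how much error it removes. Compare the periods only within confirmed *T. forsythia*, and leave unresolved mixtures out of any claim about gene gain.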